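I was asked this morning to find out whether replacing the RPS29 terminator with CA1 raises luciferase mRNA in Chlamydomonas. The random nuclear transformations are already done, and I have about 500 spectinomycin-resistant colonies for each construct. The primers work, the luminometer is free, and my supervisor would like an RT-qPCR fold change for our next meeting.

These colonies arose by surviving selection, which often leaves mostly non-expressers. Under 5% to about 80% might express. If few do, pooling could bury mRNA differences in background even while luciferase distinguishes the constructs.

I will therefore assay 160 clones each and, if positives are rare, extract RNA from each construct's five best after retesting. That compares top expressers, so I will report the fraction expressing separately, especially since terminators can change it.

Evidence here is sparse and varies by lab, so I will check that mRNA tracks luminescence and exceeds parental and no-reverse-transcriptase controls.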